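A primer's own sequence can turn up among the reads of a library meant to capture RNA ends. Possibly the copying enzyme runs to the primer's free end and switches templates, producing something that passes for a real tag. A bulky group on that end suppresses these byproducts.

Histone proteins precipitated with acetone from basic buffer can likewise acquire extra mass peaks that resemble natural variants, probably because base turns acetone into compounds that attack protein. Both procedures contribute molecules of their own to the result.

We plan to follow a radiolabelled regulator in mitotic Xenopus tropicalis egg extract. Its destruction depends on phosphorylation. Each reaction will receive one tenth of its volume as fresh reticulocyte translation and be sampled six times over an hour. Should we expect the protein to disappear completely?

The substrate comes from a mixture capable of more than synthesis, and such mixtures can alter a product before anyone examines it. Lysate kinases are the counterpart of the copying enzyme and the reactive acetone, and prematurely phosphorylated protein is the byproduct.

For one muscle factor in frog egg extract, phosphates added by the lysate speed passage through a degradable intermediate to a protected, hyperphosphorylated form. If this regulator behaves similarly, expect partial loss and a lingering slow band, which would understate how much can be destroyed. Test that possibility as follows.

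1. Divide the finished translation, keeping one portion untreated.
2. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over into the extract.
3. Put each through a desalting spin column to remove free label and any beads.
4. Add 2 µL of each to 18 µL of the same extract.
5. Sum all bands relative to time zero. If the bias applies, treated protein should reach the top band later and leave less behind.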